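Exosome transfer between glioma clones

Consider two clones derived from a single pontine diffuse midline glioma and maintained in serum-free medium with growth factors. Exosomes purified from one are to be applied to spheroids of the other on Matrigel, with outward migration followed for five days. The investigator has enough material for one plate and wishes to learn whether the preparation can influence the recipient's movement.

The plate should carry four groups: DMSO vehicle, vehicle with exosomes, GW4869, and GW4869 with exosomes. The first pair alone can give a false impression of inactivity, because sibling exosomes do not detectably alter migration in untreated spheroids of this tumour. GW4869 reduces exosome release and slows migration within two to three days, and against that background the same exosome concentration restores part of the movement.

Use 10 µM GW4869, confirming that it lowers vesicle release and preserves viability in the recipient. Supply exosomes at 10 µg of protein per mL, renewing the additions every one to two days so that the inhibitor is always present. Photograph daily and express each migrated area relative to that spheroid's starting area.

Rescue is the increase in the GW4869 plus exosomes group over GW4869 alone, and it need not reach the vehicle level. It does not show that exosomes drive migration in untreated cells. Where such an increase is clear, record the preparation as active in inhibited recipients.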